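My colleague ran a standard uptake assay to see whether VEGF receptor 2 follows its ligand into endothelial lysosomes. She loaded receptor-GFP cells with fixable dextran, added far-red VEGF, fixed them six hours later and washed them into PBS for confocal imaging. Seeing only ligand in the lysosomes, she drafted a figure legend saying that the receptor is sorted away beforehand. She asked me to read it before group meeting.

The legend is premature, because it assumes that any GFP in fixed, PBS-washed cells must be visible. Lysosomal GFP can escape detection until membranes are permeabilized. She should treat a sister dish for 20 minutes with room-temperature neutral PBS plus 0.25 mg/mL saponin. Keeping the dextran marker, neutral imaging buffer and microscope settings constant, she should then compare background-subtracted GFP with an unpermeabilized dish. Recovered fluorescence would undermine her sorting claim, while continued darkness would call for anti-receptor staining. The effect rests on limited qualitative evidence, and retained acid is plausible but not established.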